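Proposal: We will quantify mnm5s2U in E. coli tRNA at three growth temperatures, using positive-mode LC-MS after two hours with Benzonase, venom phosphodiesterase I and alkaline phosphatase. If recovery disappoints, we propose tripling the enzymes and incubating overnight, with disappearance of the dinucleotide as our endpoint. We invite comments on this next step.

Review: The fallback intensifies a reactive treatment and judges it by what disappears. Such treatments can also change a sensitive product into something else. In radiolabelling, conditions meant to attach fluorine can also convert amino acid esters into their mirror images, probably through base carried off a cartridge. Your harder digestion could likewise look finished while mnm5s2U still reads low.

Cleaving the dinucleotide apparently yields, besides the nucleoside, an unidentified product 154 Da heavier. Please run a dose and time series instead, following m/z 304.096, 610.121 and 458.1 ± 0.2 throughout each chromatogram. Confirm the last by isotopes, base fragments and an enzyme-only blank. The response-corrected total should stay constant as the forms redistribute. If you must assume equal responses, call it semiquantitative.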